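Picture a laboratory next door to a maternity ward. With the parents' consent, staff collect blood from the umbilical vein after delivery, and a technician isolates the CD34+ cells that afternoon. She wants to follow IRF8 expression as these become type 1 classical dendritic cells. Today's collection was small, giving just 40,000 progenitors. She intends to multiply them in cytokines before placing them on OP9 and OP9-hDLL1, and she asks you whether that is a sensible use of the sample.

The words that matter are "umbilical vein." She has cord blood progenitors, however few, and these ordinarily multiply well in cytokines.

Some of you will have seen the low count and wanted to change her feeders. Recall when that helps. Progenitors taken from an adult's circulation without mobilization can refuse to grow in suspension and do badly on purely mouse stroma. There we bypass expansion and use irradiated human marrow mesenchymal stromal cells, three for every OP9-hDLL1 cell. The reason for that switch is the source of the progenitors, and a small cord collection is still cord blood.

So tell her yes. She should expand the cells under her normal conditions, count them, and move them to OP9/OP9-hDLL1, where the Notch ligand promotes differentiation. When she reads IRF8, she should also stain for CLEC9A and XCR1, because the wells will hold several cell types. Labs do not all get the same results with these methods, so have her confirm growth and phenotype in a few wells before running the entire time course.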